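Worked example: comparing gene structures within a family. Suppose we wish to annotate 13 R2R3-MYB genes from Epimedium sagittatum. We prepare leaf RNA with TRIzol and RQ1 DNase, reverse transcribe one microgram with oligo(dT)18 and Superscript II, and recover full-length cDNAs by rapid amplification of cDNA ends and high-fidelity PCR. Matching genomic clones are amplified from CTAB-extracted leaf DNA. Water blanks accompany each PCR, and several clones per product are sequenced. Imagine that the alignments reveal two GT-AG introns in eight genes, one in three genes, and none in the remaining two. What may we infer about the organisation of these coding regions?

The obvious reading is that eight genes have three coding exons, three have two, and two have a single uninterrupted coding exon. Sequence present in a genomic clone but absent from its cDNA, and bounded by GT and AG, is just what we expect of a spliced intron.

The two intronless genes deserve a moment's thought, because their assignment rests on finding no difference between clones. If genomic DNA had survived in the RNA preparation and been amplified as supposed cDNA, we would be comparing a gene with itself, and any introns would go unnoticed. Water blanks would not reveal this, since the contaminant would arrive with the RNA.

Several things would have to go wrong together, however. The DNA would have to survive both TRIzol extraction and DNase treatment, and then yield convincing full-length products in a procedure that recovers transcript ends through an added anchor and the poly(A) tail. It would also have to account for all the sequenced clones of those two genes, although the same preparation gave properly spliced products for the other eleven. Most tellingly, an unrecognised intron would remain in the sequence we translate. Plant introns are AT-rich and usually introduce stop codons or frameshifts, and at the usual positions in this family they would visibly interrupt the conserved R2R3 domain. A full-length coding sequence that reads straight through an intact domain in genomic DNA is itself evidence of an intronless gene. Contamination is therefore not a credible explanation here.

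The straightforward interpretation holds. Within their coding regions, eight of the 13 genes have three exons and two introns, three have two exons and one intron, and two are intronless.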